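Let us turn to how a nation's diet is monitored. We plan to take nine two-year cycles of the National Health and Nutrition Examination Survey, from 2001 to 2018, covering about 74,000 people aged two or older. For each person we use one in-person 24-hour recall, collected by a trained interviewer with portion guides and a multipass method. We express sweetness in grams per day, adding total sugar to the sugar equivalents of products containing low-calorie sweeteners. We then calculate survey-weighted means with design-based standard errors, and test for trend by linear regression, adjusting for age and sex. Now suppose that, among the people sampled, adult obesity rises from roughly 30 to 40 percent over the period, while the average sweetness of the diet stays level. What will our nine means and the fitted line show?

My first thought is that recalls miss some of what people eat, and that people with obesity tend to omit more. A constant shortfall would lower all nine means without creating a slope. Here, though, the group that under-reports more is growing, and adjusting for age and sex would not remove that effect.

So how much drift could it produce? An extra tenth of adults moves into that group. If I assume, roughly, that they omit an additional 10 to 20 percent of their sweetness intake, the adult mean falls by about 1 to 2 percent across the whole period. Adults make up about three quarters of the population, so the overall change is somewhat smaller. On an illustrative mean of 150 grams a day, that is roughly 1 to 2 grams. To manufacture even a 10 percent decline this way, the additional adults with obesity would have to report virtually nothing sweet.

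I should compare that drift with the noise. With about 8,000 people per cycle and a clustered design, I would expect standard errors of roughly 2 to 3 grams for each mean, and similar uncertainty in the fitted change from first cycle to last. The drift would be hard to distinguish from zero.

I also wonder whether growing disapproval of sugar could make everyone report less. That is possible, but nothing given establishes such a shift, and a consistent interview method helps keep reporting comparable. I would not build it into the prediction.

I therefore expect nine means that sit somewhat below true intake and wobble by a few grams around a nearly level line. Any tilt from rising obesity should be downward, around 1 percent over the entire period, and probably not statistically significant. The analysis should correctly show essentially stable sweetness.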